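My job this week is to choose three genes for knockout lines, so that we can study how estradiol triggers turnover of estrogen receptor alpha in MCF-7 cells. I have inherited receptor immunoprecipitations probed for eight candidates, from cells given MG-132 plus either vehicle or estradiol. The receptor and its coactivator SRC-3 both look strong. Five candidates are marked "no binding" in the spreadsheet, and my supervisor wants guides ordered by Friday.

I cannot shortlist yet, because all five negatives come from inhibited cells. Strong controls do not settle this: MG-132 can protect HMG CoA reductase and enhance Insig-1 association while diminishing UBIAD1 association. Support for that is narrow, so I need my own check. I will find a short estradiol exposure from a time course without inhibitor, grow extra cells, and run vehicle and hormone both with and without MG-132. Then I will rank all eight by the hormone-induced change in background-subtracted candidate signal per precipitated receptor, using the uninhibited pair.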